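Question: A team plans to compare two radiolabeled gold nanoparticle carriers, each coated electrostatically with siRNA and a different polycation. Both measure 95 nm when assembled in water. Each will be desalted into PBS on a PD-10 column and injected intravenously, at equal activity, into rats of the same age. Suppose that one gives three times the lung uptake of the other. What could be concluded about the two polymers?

Model answer: The carriers are matched in size at assembly, but both are then processed in a way that could undo the match. Particles kept apart by charge may stick together when salt screens that charge or when they meet a large surface, and two coatings need not be equally susceptible.

Related siRNA/polycation/iron oxide particles can form micron-scale aggregates during this very desalting step, probably for those reasons. Whether the gold carriers do is unknown. If one aggregates more, it could be retained mechanically in lung capillaries, and its polymer would be mistaken for one that binds lung tissue. The result would therefore show that the injected preparations differ, without establishing lung targeting.

To separate the explanations, the team should prepare both carriers with nonradioactive label and measure size before desalting, after it, and after passage through a sterile 0.22 µm PVDF filter. Large particles that first appear in the eluate would implicate the purification. Filtration restores a single population in the iron oxide system while retaining around 80% of the material, but recovery and siRNA retention need confirming for each gold carrier. Once both filtrates show one population and a polydispersity index below about 0.3, the comparison should be made with filtered material, calculating each dose from that filtrate's own measured concentration.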